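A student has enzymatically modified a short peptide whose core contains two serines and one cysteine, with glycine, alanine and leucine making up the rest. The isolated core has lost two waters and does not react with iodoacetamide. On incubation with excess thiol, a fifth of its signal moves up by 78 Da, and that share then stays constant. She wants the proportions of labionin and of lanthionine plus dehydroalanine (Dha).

Begin by listing what can accept a thiol. A finished labionin peptide can label substantially when it holds an in-ring dehydrobutyrine next to the central residue, because cyclization can activate that alkene. Dehydrobutyrine comes from threonine, however, and this core has none. The ordinary assignment of adduct to Dha applies.

The two water losses create two Dha residues. Cysteine attacks one, and stopping there leaves lanthionine and one alkene. Continuing to labionin consumes both. The products have equal masses, but only the first can add β-mercaptoethanol and gain 78.01 Da.

Let p be the lanthionine fraction. With thiol in large excess, its unlabeled portion decays as p × exp(−kt). If the species ionize similarly, it follows that

f = adduct/(adduct + unreacted) = p × [1 − exp(−kt)].

At long times the exponential vanishes, leaving f = p. Her plateau therefore indicates about 20% lanthionine plus Dha and, since no cysteine remains free, about 80% labionin. Hydrolysis, derivatization and LC-MS can confirm the identities of both crosslinks.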